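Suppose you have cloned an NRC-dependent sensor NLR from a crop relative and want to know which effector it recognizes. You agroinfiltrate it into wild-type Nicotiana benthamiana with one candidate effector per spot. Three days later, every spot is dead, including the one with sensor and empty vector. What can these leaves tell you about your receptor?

Such leaves can arise when a foreign sensor switches on N. benthamiana's own NRC helpers without any effector. A weaker promoter may not stop this, and adding another helper leaves the resident ones in place, so replace them. First check that the sensor alone leaves nrc2/3/4 knockout plants alive. In those plants, find an NRC from the sensor's own species that stays quiet with it yet supports a known sensor and effector pair. Then deliver sensor, that helper and each effector together into knockout leaves, always beside a spot without effector.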